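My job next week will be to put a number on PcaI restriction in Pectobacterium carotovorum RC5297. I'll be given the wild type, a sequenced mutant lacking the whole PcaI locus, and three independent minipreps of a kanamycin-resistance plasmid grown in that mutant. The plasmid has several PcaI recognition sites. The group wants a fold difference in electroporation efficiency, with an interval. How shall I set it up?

A whole-locus deletion in this strain releases PcaII, the methylation-dependent endonuclease that the PcaI methyltransferase normally keeps silent. That distorts comparisons made with plasmid from the wild type, and ordinary E. coli plasmid also transforms the mutant poorly. My DNA, though, comes from the mutant itself, and the mutant takes its own plasmid well whether or not the second barrier is active. The same DNA lacks PcaI methylation, so its sites are open to cutting in the wild type. The straightforward comparison will measure what the group wants.

1. I'll grow both strains to the same density and prepare competent cells side by side, making a separate batch of each for each miniprep.

2. I'll measure the DNA concentrations and add 100 ng of plasmid to 50 μl of cells, so that each miniprep goes into both strains.

3. I'll pulse each sample in a 0.1 cm cuvette at 1800 V, 25 μF and 200 Ω.

4. I'll add 1 ml LB and let the cells recover for two hours at 30°C.

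5. I'll spread serial dilutions on kanamycin plates, including undiluted wild-type culture because I expect fewer colonies there, and incubate until they are countable.

6. I'll divide each colony count by the fraction of the recovery culture plated, allowing for dilution, and then by 0.1 μg. That gives transformants per microgram.

7. For each miniprep, I'll subtract the wild type's log10 efficiency from the mutant's. I'll take the mean of the three differences and its 95% t interval, then raise ten to the power of the mean and of each limit.

I'll report that ratio and interval as the fold restriction of this plasmid by PcaI.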